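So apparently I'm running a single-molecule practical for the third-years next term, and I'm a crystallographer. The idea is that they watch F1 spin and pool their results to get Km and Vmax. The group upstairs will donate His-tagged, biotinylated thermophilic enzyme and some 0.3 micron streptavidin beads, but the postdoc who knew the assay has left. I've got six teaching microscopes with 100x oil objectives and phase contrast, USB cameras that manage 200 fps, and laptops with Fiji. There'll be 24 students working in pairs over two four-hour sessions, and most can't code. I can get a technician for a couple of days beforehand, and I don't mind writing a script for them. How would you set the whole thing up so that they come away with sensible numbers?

I'd use the first session for learning to find spinners at saturating ATP and the second for collecting a pooled curve. With six microscopes, put two pairs on each, alternating between making chambers and recording. Get the postdoc's protocol and try it yourself well before term.

Have the technician prepare Ni-NTA coverslips, aliquot reagents, test every microscope and record backup movies at each concentration. Students make double-sided tape chambers holding about 10 µL. A good starting buffer is 50 mM MOPS-KOH at pH 7, 50 mM KCl and 4 mM magnesium chloride. Add roughly 1 nM enzyme for five minutes, block with 5 mg/mL BSA, add beads for 15 minutes, wash with five volumes, then add ATP. Adjust the enzyme concentration in your trial. If Ni-NTA glass is hard to get, test plain KOH-cleaned glass, which often works with fewer spinners.

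Use 0.2, 0.5, 1, 2, 5, 20 and 2,000 µM ATP, with 1 mM phosphoenolpyruvate and about 50 µg/mL pyruvate kinase to keep it constant. Give each pair two concentrations, low first, followed by the saturating one, aiming for three to five molecules at each. Record 20 seconds at 200 fps, or a minute at low ATP, checking beforehand for dropped frames. Tell them that most beads won't spin and that doublets are easiest to spot. Stick to doublets, since mixing loads scatters the speeds.

Write a Fiji macro that lets them box a bead, then tracks its centroid and plots turns against time. They enter the slope over at least ten turns, excluding long pauses, in a shared sheet that fits Michaelis-Menten to the medians.

Expect a Vmax of very roughly 10 rev/s and an apparent Km around 1 to 2 µM. Bead drag puts both well below the unloaded values of about 130 rev/s and 15 µM. For a satisfying check, three times Vmax/Km estimates the ATP binding rate constant, which should be around 20 to 30 per µM per second.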